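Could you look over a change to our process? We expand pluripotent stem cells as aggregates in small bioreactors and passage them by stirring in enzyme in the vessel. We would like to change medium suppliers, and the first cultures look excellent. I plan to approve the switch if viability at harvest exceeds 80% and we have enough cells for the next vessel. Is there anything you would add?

Add recovery, and make it the deciding number. You could meet both criteria while losing half the culture, since disintegrated cells are counted as neither live nor dead.

Run a spare vessel alongside your current medium. Just before each harvest, take 3 mL with all aggregates suspended and note the volume remaining. Pellet the sample, then give it 20 minutes in 1 mL Accutase at 37°C, matching the vessel's enzyme exposure. Flick every five minutes and pipette apart only at the end. Average three counts, divide by three for the concentration, and multiply by the remaining volume. Recovery is your total harvest divided by that number.

Let replicate harvests in your current medium set the pass mark. A shortfall despite equal enzyme time points toward greater shear sensitivity, though that remains a hypothesis. Slower stirring, gentle external dissociation, and Pluronic during culture are untested options to compare.

Switch suppliers only once recovery, expansion, and morphology stay steady over three consecutive vessel passages, because growth can fade after a good start.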